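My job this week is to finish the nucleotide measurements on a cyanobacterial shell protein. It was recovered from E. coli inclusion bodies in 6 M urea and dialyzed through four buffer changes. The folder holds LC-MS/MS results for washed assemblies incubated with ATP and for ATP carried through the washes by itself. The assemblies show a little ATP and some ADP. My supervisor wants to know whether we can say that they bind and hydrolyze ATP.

I cannot answer until I know what the protein contained beforehand. Host ATP and ADP can survive urea and dialysis, and our blank has no protein to reveal them. I would expect only traces, but our signal is small too. There is too little evidence to guess a value for this batch.

I will extract untouched stock, then repeat the experiment with two extra conditions, protein without ATP and plain buffer. Everything gets identical washes and 80% methanol with labeled standards, and I will calibrate in a matrix checked to be nucleotide-free.

For each nucleotide, my total is the ATP-treated protein minus the ATP blank, divided by recovered monomer, all in moles. My baseline is untreated protein minus buffer, divided by its own recovered monomer. I will report both and their difference, which must exceed replicate uncertainty before I claim additional binding.

For hydrolysis, I need ADP to rise in unseparated aliquots faster than in the protein-only and ATP-only tubes combined. The ADP in that folder might simply have come from E. coli.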